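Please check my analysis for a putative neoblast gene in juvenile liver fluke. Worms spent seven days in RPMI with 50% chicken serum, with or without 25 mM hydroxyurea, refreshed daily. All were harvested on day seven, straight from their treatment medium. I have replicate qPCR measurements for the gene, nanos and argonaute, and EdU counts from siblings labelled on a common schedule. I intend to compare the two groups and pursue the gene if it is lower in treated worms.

Your comparison is appropriate. This dose causes trouble when an analysis assumes recovery after washout, because worms can grow again while proliferation stays low. You harvested everything during exposure, so nothing in your test depends on reversibility.

Divide each treated readout by its untreated counterpart, using reference-normalised values for qPCR. Confirm that EdU counts fell, then pursue the gene if it decreases alongside nanos and argonaute. Judge the size of its drop against those markers, since mRNA need not scale with nuclear counts. Follow up with in situ co-localisation to establish specificity.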